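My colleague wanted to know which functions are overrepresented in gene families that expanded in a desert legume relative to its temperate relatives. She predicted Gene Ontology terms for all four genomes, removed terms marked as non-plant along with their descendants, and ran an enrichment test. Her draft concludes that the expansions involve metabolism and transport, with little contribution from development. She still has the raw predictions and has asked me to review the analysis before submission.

The conclusion about development is not yet supported. Some broad developmental terms were defined around animals, while their descendants are curated for plants. Removing whole branches may therefore have prevented real plant processes from ever being tested. It also discarded predictions whose more general meaning could apply to a legume.

I recommend returning to the raw predictions and assembling the permitted labels from the bottom up. Seed the list with terms that have experimental support anywhere in green plants, since legumes alone give too narrow a base. Add plant-only terms whether annotated or not. Then add all their ancestors, logging the source of each.

Next, let the taxon constraints produce a review queue. For each conflict, inspect the supporting annotations. A real plant process stays even under a forbidden parent. Effects on other organisms can stay if they bear on the question. Entries that look computational despite a manual evidence code should go, after which the ancestors need recalculating.

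Animal ancestors such as circulatory system development may still enter. Limiting traversal to "is a" and "part of", and keeping these ancestors as hidden structural nodes, are sensible options, though neither has been tested.

For every prediction off the list, climb each upward path and take the first permitted term. Several replacements may result. Record the starting label and present the replacements as provisional.

Audit both what was lost and what survived. Account for each dropped experimental annotation, and find the annotation responsible for each surviving animal term. Look through excluded terms for unannotated but valid functions, such as seed dehydration, and restore them manually where needed.

Finally, relabel all four genomes identically and repeat the enrichment. The conclusion may hold, but the extent of these conflicts is unknown until she counts them in her release. Any claim of better prediction accuracy would need its own test on held-out experimental annotations.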